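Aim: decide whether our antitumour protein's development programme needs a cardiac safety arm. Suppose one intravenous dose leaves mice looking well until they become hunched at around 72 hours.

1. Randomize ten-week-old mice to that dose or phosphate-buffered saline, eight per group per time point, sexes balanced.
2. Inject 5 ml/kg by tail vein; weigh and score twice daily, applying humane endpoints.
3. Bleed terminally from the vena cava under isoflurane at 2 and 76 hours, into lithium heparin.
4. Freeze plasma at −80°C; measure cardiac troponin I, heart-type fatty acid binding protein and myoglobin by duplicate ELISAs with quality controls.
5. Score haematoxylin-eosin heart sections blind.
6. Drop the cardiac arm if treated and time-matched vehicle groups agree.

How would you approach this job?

If we draw the timeline, we have one sample at 2 hours, visible illness at about 72, and another sample at 76. The late bleed seems well placed, but hunching tells us when the mouse feels ill, which may be long after an organ was injured. A protein could take several hours to enter cells and damage them, putting the injury inside our 74-hour gap.

Would the markers still be there? Myoglobin and fatty acid binding protein clear within hours, and troponin I in mice can return to baseline within roughly a day or two of a brief insult. Labs differ on that timing, however, and some find troponin still clearly raised at 48 hours. Continuing necrosis should show at 76 hours, but a burst at 12 hours might not. Treated and vehicle groups could therefore agree because we sampled once before release and once after clearance. Three markers offer little protection when they share that blind spot.

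Histology partly covers us, since substantial necrosis should remain visible at 76 hours. However, a few sections can miss scattered damage, and impaired contraction or conduction can leave both tissue appearance and plasma markers normal. We could then drop the cardiac arm with the hunching still unexplained.

Other concerns carry less weight. Vena cava sampling avoids the troponin release caused by cardiac puncture. Heparin and freezing apply to both groups and are unlikely to erase a large rise. Dehydration or reduced kidney clearance would affect only the sick mice, but would tend to raise the markers, so neither would falsely reassure us.

I am fairly confident that the main risk is a false negative, and we should make two changes. We would add treated and vehicle cohorts at roughly 8, 24 and 48 hours, and record echocardiography with an ECG trace before the 76-hour bleed. We would drop the cardiac arm only if markers, histology and function all show no treatment effect.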